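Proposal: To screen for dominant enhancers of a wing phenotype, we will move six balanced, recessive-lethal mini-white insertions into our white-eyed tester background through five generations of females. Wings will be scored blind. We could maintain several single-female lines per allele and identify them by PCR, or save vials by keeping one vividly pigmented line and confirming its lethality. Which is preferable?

Review: Take the first route. The second identifies a mutation by two traits that aren't unique to it. When a chromosome is allowed to recombine, a hidden neighbour sharing those traits can replace the mutation unnoticed.

An unlisted transposon could supply both colour and lethality here, and you would credit its effect, or lack of one, to the wrong gene. In jeb[k05644], the real allele is orange and a second insertion is red. Each is homozygous lethal, and the red line even has raised jeb mRNA. Your stocks may differ, so paleness is no proof either.

Please found a line from every shade, comparing flies of equal age and sex. After the founders breed, choose by a PCR spanning the transposon and the intended gene. Keep crossing until carriers give one shade, and confirm the junction before scoring wings.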